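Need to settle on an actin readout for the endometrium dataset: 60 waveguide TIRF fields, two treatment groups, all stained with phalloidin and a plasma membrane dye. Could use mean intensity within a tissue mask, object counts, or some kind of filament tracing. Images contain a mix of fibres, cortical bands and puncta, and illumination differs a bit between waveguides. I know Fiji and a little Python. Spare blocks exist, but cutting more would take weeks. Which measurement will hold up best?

I'd use filament length per unit tissue area, measured with a ridge filter. It tolerates illumination differences better than mean intensity, while object counts swing with thresholds and debris. Some of your puncta may also be artifacts, since co-staining with phalloidin and a CellMask-type dye can leave dense bright deposits on the waveguide that inflate both counts and intensity. Fibres and cortical bands remain interpretable, so your existing images should be enough.

1. Mask the tissue using the membrane channel, excluding folds, detached areas and scattered dense actin spots. Keep glands and stroma separate, since their proportions could mimic a treatment effect.
2. Subtract background and divide by a heavily blurred copy, within the mask, to even out illumination.
3. Run Fiji's Ridge Detection plugin with the line width matched to your fibres. Discard segments shorter than about 1 µm to exclude most remaining puncta.
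4. Use the membrane outlines to report cortical and interior length separately.
5. Tune on about six blinded fields, check the overlays, then freeze the settings and batch process. Confirm the conclusion survives modest threshold changes.
6. Average per donor or animal and compare those values, or use a mixed model including chip. The 60 fields aren't independent replicates.

Look at bare waveguide too. Similar dots there point to deposits, so report the excluded spots as probable co-staining artifacts. I'd only cut more if puncta or total intensity matter to your conclusion, and then measure them on phalloidin-only sections.

If fibres are too crowded to trace, use the area fraction of the ridge-filtered mask. Mean intensity is better only if your question is F-actin amount, and then needs matched staining and an illumination reference for each waveguide.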